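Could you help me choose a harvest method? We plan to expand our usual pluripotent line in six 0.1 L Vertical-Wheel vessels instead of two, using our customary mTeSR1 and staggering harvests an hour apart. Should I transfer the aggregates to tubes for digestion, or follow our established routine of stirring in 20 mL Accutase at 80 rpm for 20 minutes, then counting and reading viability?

With six vessels, most people would fear cells waiting in enzyme, but your staggered schedule prevents that.

I did pause over judging a population from what emerges after processing, since anything selectively removed becomes invisible. Protein captured by a shape-sensitive antibody, for instance, can look more fully decorated with sugars than the total secreted, possibly because poorly folded molecules escape capture.

For that to mislead you, the step must remove an appreciable share. Stirred dissociation can do so after a medium change, losing 30–70% of cells, probably through shear, while viability stays above 80%. That is why a new medium needs its recovery judged against a gently digested pre-harvest sample.

You are keeping your line in mTeSR1, however, where these settings recover essentially all the cells. Tubes would only add handling. Dissociate in the vessels and count as usual.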